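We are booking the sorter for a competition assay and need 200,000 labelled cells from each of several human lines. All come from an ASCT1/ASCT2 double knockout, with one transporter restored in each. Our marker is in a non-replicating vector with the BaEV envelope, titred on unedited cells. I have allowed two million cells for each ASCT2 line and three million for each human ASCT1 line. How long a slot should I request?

Hold the booking until you have measured the ASCT1 lines. A dose that marks most ASCT2 cells typically marks only a few per thousand, or fewer, when human ASCT1 is the sole receptor. The stock's titre mainly describes entry through ASCT2.

The simplest solution is to label every line with a VSV-G vector, or with a tracking dye if the assay is brief. If BaEV is essential, proceed as follows.

1. Try several doses on each clone, treating parental cells and the unrescued knockout identically. Record enough events to see about 100 positives.
2. Subtract the knockout's positive fraction to obtain f, and calculate relative efficiency as r = −ln(1 − f)/MOI.
3. Choose a dose within the tested range using f = 1 − exp(−r × MOI).
4. Divide the required yield by (f × recovery).

If f were 0.001 and recovery 50%, each ASCT1 line would require sorting 400 million cells. The size of the penalty rests on limited evidence and varies between clones, so book from your own counts.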